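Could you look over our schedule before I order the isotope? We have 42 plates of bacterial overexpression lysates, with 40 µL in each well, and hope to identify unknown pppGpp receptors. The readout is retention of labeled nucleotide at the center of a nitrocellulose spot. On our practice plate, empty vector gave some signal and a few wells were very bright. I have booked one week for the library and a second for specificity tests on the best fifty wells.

Use the second week to put all 42 plates through again with 100 µM unlabeled GTP. Your empty-vector signal may come from host GTP-binding proteins, and the bright wells may contain overexpressed ones. Together they can keep a selective receptor out of your best fifty, where no follow-up would reach it.

Before starting, test a GTPase, a known selective binder and empty vector in both conditions. Proceed if GTP cuts the GTPase and background signals while the binder remains clear, and titrate it otherwise. This matters because the approach has had little validation.

Next, set aside 10 µL per well for each complete pass. Repeats come out of what remains.

For analysis, use Z = (fraction bound − plate mean)/plate standard deviation, per plate and condition, without added controls. A score above 2.5 in either pass qualifies, because GTP can reveal selective receptors but erase real targets that bind both nucleotides. Review the raw fractions to see whether a rise merely reflects reduced spread.

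Finally, purify the candidates and measure binding curves and competition by unlabeled nucleotides.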